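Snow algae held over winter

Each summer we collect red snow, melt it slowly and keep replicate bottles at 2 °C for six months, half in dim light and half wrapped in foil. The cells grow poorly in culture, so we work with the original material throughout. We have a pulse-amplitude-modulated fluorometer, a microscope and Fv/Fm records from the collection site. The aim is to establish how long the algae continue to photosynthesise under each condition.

Always pair Fv/Fm with a rapid light curve. Stored algae can retain a field-like ratio of about 0.5 without measurable electron transport, because the ratio reflects only the potential efficiency of photosystem II that still fluoresces. Measure on day zero and at every sampling, initially weekly, since the two can part within weeks.

1. Dark-adapt each sample for ten minutes, keeping this constant so that readings are comparable. Calculate Fv/Fm = (Fm − Fo)/Fm from minimum and maximum fluorescence.
2. Expose that same sample to nine increasing light steps of 20 seconds each. This is the decisive measurement, because it tests electron flow under illumination. The range must saturate fresh cells, and heavily pigmented ones may need about 3,500 µmol photons m⁻² s⁻¹.
3. At each irradiance E, use fluorescence before (F) and during (Fm′) the saturating pulse to obtain Y = (Fm′ − F)/Fm′. Relative electron transport is rETR = 0.5 × Y × E, assuming that both photosystems receive equal light.
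4. Where there is a response, fit rETR = E/(aE² + bE + c). Compare rETRmax = 1/(b + 2√(ac)) with day zero to see how much capacity remains.
5. Where there is none, run a filtered blank and active algae to exclude an instrument fault, then record transport as undetectable.
6. Count pigmented and unpigmented cells, noting collapse and chytrid fungi, to document deterioration. Colour cannot replace the curve, since pigmented cells may also lack transport.
7. Label bottles active, and compare their photophysiology, only on dates with measurable transport. If the curve was missed, record only that variable fluorescence remained detectable.
8. Before declaring cells dead, restore favourable conditions and repeat the curves for at least a week, because they may be dormant.

How commonly the measures diverge in snow algae is poorly known, so plot both for every batch.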